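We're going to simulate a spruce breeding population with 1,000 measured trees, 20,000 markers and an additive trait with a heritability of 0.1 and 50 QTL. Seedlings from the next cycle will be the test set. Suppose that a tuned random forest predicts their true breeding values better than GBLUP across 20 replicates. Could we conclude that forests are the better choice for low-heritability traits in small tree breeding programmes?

Your design fixes how widely the signal is distributed, and your conclusion leaves that condition out. A method that thrives on a few strong clues tends to fade when the same information is divided among many weak ones. A method that pools everything is much less affected, so their order can reverse.

Your forest would probably be living off a few large loci, from which GBLUP, with its common prior variance, gains little extra. Crediting the win to low heritability and small size alone could lead breeders to use forests on polygenic traits and lose accuracy.

The win itself would be believable. In simulated livestock, tuned forests can beat GBLUP on purely additive traits with about 50 QTL, and 1,000–2,000 records and a heritability of 0.1 favour them. But QTL number largely decides the order. Expect the lead to disappear at around 100 QTL there, and the forest to shed a little over 0.1 in accuracy by 5,000, while GBLUP scarcely moves.

Spruce may have a different crossover, so find it. Run nested sets of 50, 100 and 5,000 QTL with the same trees and heritability, retuning on a separate replicate for each. Report paired differences with standard errors, and recommend the forest only for the architectures where it stays ahead.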